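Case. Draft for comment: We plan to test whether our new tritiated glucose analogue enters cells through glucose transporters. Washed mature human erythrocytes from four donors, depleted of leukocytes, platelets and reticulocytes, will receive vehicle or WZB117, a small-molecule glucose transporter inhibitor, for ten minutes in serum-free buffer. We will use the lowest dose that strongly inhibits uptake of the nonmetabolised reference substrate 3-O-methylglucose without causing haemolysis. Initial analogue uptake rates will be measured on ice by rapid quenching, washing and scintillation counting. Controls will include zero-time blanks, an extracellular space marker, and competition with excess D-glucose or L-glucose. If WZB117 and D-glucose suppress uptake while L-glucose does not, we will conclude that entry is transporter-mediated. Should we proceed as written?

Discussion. The question for your design is whether anything other than transport could give counts that fall with both WZB117 and D-glucose but not with L-glucose.

One candidate is an analogue that diffuses in and is then trapped by hexokinase, with D-glucose competing for the enzyme and the inhibitor lowering ATP. That could matter during long incubations of warm, metabolically active cells. You are measuring initial rates on ice after a brief pretreatment, however, and calibrating the inhibitor against a nonmetabolised substrate, so trapping is a poor explanation for the full pattern.

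WZB117 might instead act indirectly, through signalling, transporter expression or cell damage. Mature erythrocytes have no nuclei, mitochondria or appreciable transporter trafficking, and you have removed the cells that would complicate this. The dose is nonhaemolytic, and an unrelated drug effect would not explain stereoselective competition by glucose. L-glucose also accounts for the osmotic effect of the added sugar.

The closest mimic is binding to the transporter without passage through it, since human erythrocytes are known to be exceptionally rich in GLUT1, and both agents could displace a bound analogue. But a sugar bound with ordinary affinity should come off during washing, and rapid binding that survived would appear in the zero-time blanks. Your readout is accumulation over time above those blanks, with carried-over medium measured by the extracellular marker. Nothing you describe suggests the slow, tight binding needed to imitate that.

Finally, transport in these cells is fast enough that equilibration or efflux during washing could distort the rates. Cold incubation and rapid quenching address this, and any failure would tend to hide inhibition, so it is unlikely to manufacture your positive result.

None of these alternatives holds up well against the design, and I am confident that the predicted pattern across four donors would support entry through glucose transporters in human erythrocytes. Yes, proceed as written.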